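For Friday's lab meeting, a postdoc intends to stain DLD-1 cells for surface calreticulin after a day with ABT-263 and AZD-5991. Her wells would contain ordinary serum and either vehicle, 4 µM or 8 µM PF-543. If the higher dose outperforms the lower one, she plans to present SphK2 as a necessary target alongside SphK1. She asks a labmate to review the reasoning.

Micromolar PF-543 data reflect inhibition of both kinases, while nanomolar doses isolate SphK1. With these cells and death drugs in delipidated serum, 100 nM already increases calreticulin by about 40%, so SphK2 inhibition is probably dispensable.

She should add 100 nM wells in both delipidated and ordinary serum, as it is uncertain whether the serum makes a difference. Each reading should be divided by its own medium's stimulus-only value, using similar, submaximal stimulation. On Friday she should leave the isoform unassigned, then settle it by finding which knockdown reproduces the inhibitor's effect and makes adding it nearly pointless.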